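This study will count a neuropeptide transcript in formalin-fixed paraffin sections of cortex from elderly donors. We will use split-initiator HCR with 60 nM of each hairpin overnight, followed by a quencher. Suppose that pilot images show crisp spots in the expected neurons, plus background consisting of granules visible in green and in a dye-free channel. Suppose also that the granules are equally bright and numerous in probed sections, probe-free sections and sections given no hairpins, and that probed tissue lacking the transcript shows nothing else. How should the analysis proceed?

Overnight amplification at 60 nM can create nonspecific signal in paraffin tissue. Background that rose when hairpins were added would prompt us to compare 6 and 60 nM on adjacent positive sections, with and without probes.

Here, the granules are just as strong and plentiful when no hairpins are present. They are autofluorescence, and diluting a reagent that contributes nothing to them cannot remove them. The negative tissue shows no additional signal for dilution to address.

Our effort will therefore go into keeping granules out of the counts. Every section will receive the same quenching and acquisition settings, including an image in the dye-free channel. We will use the hairpin-free sections to set a brightness cutoff in that channel, exclude cells above it, and count spots in the rest. We will report the excluded fraction for each donor, since dropping granule-rich neurons could change which cells are represented. Control sections will accompany each batch as usual.

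Amplification will go ahead overnight at 60 nM.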